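Ancestral reconstruction is meant to reveal which mutations gave a protein a new function. With too few modern sequences, however, it can fuse several independent changes into one and place it too early. Further reconstructions from that alignment offer little protection, because they inherit its gaps.

Locating a phage genome's ends has a similar trap. Ion Torrent reads may terminate at the very place where coverage falls, while the genome actually continues. Why the tip is missed is unknown, but one library supplies both clues. In either task, apparently separate witnesses have a single source.

**A case to work through**

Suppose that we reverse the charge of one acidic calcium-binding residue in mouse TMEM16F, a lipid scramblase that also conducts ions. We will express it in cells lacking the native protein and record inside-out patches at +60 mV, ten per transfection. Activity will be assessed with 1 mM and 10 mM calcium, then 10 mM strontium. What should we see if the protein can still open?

All three trials rest on one kind of recognition, so one defect could spoil them all. The mutated site occupies the position of the alignment or library: both calcium doses depend on it, and chemically similar strontium probably does too. Three flat traces are therefore plausible even from a protein that can open, and we might wrongly declare it dead.

Whereas an alignment can be improved with more sequences, this experiment needs different chemistry. Seek the activator that loses least to the mutation, and do not reject candidates for being weak on wildtype. In the related TMEM16A, cadmium is three orders of magnitude less potent than calcium, yet opens mutants beyond the reach of 10 mM calcium or strontium, with no cysteine substitution required.

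It might fail in TMEM16F, or block it. Test several dissimilar ions on wildtype and mutant first, including 10 µM to 10 mM CdCl₂ without EGTA, with washout and untransfected controls. If one opens both proteins, use it after each calcium series. Until then, report flat traces as inconclusive.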